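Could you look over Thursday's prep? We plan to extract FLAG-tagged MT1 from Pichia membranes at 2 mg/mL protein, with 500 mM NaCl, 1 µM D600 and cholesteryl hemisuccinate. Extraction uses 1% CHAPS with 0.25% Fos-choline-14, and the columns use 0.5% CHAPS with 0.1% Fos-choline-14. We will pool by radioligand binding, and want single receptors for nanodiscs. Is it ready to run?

Your buffers combine a gentle agent with a strong one, and the gentle one dominates. Whenever two ingredients are meant to cover each other's weaknesses, a large excess of one risks bringing its own weakness back. If that weakness leaves activity intact, an activity assay won't warn you.

Here CHAPS preserves binding but leaves MT1 in oligomers, probably incompletely dissolved patches of lipid and protein. Fos-choline-14 separates the receptors, though alone it inactivates them. Your four- to fivefold excess of CHAPS will give oligomers or aggregates, and since oligomers bind ligand, you could pool them believing that you had single receptors.

So change the buffers first, keeping Fos-choline-14 at least equal to CHAPS by weight. Extract with 0.25% Fos-choline-14 and 0.1% CHAPS, then run both affinity and size-exclusion columns in 0.1% of each. That is well below the critical micelle concentration of CHAPS, about 0.5%, but it preserves binding, and Fos-choline-14 provides the micelles. Pool the monomer fractions, and confirm their particle size by negative-stain electron microscopy.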